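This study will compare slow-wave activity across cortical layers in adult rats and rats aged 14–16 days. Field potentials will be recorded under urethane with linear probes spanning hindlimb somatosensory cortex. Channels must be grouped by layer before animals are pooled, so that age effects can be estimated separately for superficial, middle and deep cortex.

Conventional alignment treats every delta reversal as layers II–III, which would mislabel juvenile middle layers. The reversal lies near 400 µm in adults but at 750–900 µm (layers IV–V) in juveniles, whose waves receive little from upper- and middle-layer excitatory currents, probably reflecting immature middle-layer pathways.

In two or three animals per age, we will measure the distance from pia to sign change against a distant reference and identify its layer on shrinkage-corrected dye tracks. Each age group will be aligned to its own anatomically verified landmark, with histology deciding ambiguous profiles.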